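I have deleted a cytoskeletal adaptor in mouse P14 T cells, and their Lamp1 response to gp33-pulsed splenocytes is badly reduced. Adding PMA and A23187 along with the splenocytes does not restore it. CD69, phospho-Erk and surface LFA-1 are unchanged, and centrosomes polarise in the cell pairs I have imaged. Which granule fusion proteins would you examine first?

Test attachment first. Those drugs replace TCR signals, but strong release still requires integrins, and your normal readouts can all survive integrin failure.

Calculate Lamp1 with drugs plus splenocytes minus Lamp1 with drugs alone. Losing just that extra signal points towards contact. Then use two-colour flow cytometry to divide conjugates by total T cells, since your images omit cells that never attached. Assess binding on ICAM-1 and pulling on DNA tension probes, and turn to fusion if everything is intact. Not every lab sees this dependence, so try 10 µg/mL LFA-1-blocking antibody against isotype on your controls.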